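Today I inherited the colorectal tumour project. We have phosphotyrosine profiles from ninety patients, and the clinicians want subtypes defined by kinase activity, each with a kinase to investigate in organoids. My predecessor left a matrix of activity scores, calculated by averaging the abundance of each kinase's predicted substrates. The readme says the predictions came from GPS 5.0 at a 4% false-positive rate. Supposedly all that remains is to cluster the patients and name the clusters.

The subtype names will only mean something if the kinase scores draw on different sites. For GPS 5.0 tyrosine models, I should expect more sharing at 4% than at 15%, including between distant relatives. Clustering this matrix could count one signal repeatedly and make it look like coordinated activation of several families. I need to settle the cutoff first.

1. I'll regenerate unfiltered scores on a single human reference proteome and keep the known phosphotyrosines. Any other predictor or kinase class will need a separate assessment.

2. I'll make substrate sets at false-positive rates of 15%, 9% and 4%.

3. The deciding measurement is J = shared/(size A + size B − shared). At each cutoff I'll count kinases with at least one J of about 0.5 or more. Larger sets overlap more by chance, so I'll compare with pq/(p + q − pq), where p and q are the fractions of sites covered by each set.

4. I'll draw the strongly overlapping pairs as a network and mark families, to see whether links extend beyond paralogs.

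5. At 4%, I'll count the kinases assigned to each site, group sites by how many databases contain them, and run Kolmogorov-Smirnov tests between adjacent groups. Increasing counts would suggest that top scores favour heavily studied sites. That explanation is unsettled, since a predictor can have this bias without its overlap rising.

6. If overlap does grow with stringency, I'll set aside the most connected sites and recompute J to test for a common core.

7. I'll adopt the least overlapping cutoff that covers our tumour sites acceptably, with 15% as my starting choice, and merge kinases that still overlap strongly.

Then I can rebuild the matrix and cluster the patients. A subtype driven by a merged group will carry the group's name. Distinguishable predictions are not necessarily accurate, so the organoid work must still test each assignment.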